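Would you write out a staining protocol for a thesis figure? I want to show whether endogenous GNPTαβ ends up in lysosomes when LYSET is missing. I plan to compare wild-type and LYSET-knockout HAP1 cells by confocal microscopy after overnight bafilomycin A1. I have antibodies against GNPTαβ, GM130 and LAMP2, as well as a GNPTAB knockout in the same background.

A quick look at untreated knockouts could wrongly suggest that GNPTαβ never reaches lysosomes, because digestion leaves little there to stain. You need to stabilize it, as you propose.

Prolonged bafilomycin can mislead when the rescued protein stains in the Golgi instead, an effect so far limited to unquantified staining in LYSET-knockout SKMEL30 cells. Yours are LYSET-knockout HAP1 cells, where the drug stabilizes GNPTαβ in lysosomes, so the standard experiment is appropriate.

1. Seed wild-type, LYSET-knockout and GNPTAB-knockout cells on coverslips, sparsely enough that you can outline individual cells.
2. Give each line either bafilomycin A1 or matching DMSO. A reasonable starting condition is 100 nM for 16 hours. Check that the cells remain attached and healthy.
3. Fix, permeabilize and block all coverslips together, under conditions suited to your GNPTαβ antibody.
4. Stain for GNPTαβ with LAMP2 and GM130. Use separate coverslips for the two markers if the antibody host species clash, and include single stains to check bleed-through.
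5. Collect confocal sections with identical, nonsaturating settings. Choose fields in a marker channel so that the GNPTαβ pattern doesn't bias your selection.
6. Establish background from the GNPTAB knockout under each treatment. This control matters most, because nonspecific antibody signal near the Golgi can pass for real protein.
7. Measure background-corrected GNPTαβ signal within LAMP2 and GM130 regions for each cell. Repeat with independent cultures and compare the averages from those repeats.

Expect Golgi staining in DMSO-treated wild-type cells, weak staining in DMSO-treated LYSET knockouts, and lysosomal signal in those knockouts after bafilomycin. Show the treated wild type too, so readers can see how much depends on losing LYSET.

Go ahead with your plan, and read a specific increase in LAMP2 compartments in the knockout as support for lysosomal delivery.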